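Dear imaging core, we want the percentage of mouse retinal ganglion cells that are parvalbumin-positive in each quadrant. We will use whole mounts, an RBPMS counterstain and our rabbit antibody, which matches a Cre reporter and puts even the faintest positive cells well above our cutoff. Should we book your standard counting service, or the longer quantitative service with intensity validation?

Your sample mixes cell types, and an antibody need not report its target equally in all of them. Indeed, large ganglion cells can be weak with one parvalbumin antibody and strong with another, for no known reason. Anyone ranking those cells by expression would need an independent antibody to confirm the order.

Your staining may well have that unevenness, but it could change a count only by carrying cells across the cutoff. Your faintest positives clear it comfortably, and a dim cell counts once, just as a bright one does. Book the standard service. We will score each RBPMS cell as positive or negative and return percentages by quadrant for each mouse.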